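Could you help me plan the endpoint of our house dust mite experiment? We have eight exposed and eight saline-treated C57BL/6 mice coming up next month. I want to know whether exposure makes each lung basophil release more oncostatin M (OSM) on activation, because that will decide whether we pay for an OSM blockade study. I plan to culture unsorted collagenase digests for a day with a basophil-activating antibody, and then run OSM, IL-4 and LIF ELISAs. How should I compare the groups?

Make sure the antibody is MAR-1, against FcεRIα. If you pick the anti-CD200R3 clone Ba13 at 1 µg/mL, both groups may show no induction, and you could cancel a worthwhile study. MAR-1 works on unprimed lung cells, so your saline group should respond too. This contrast is not consistent across labs, so try both clones on spare lungs beforehand.

On the day, plate a million cells per well and give every mouse its own medium, isotype and 1 µg/mL MAR-1 wells. Shorten the culture to 3 hours, since waiting a day raises background and costs you the LIF signal. Check that IL-4 climbs above isotype before interpreting OSM.

Count basophils in each digest by flow cytometry, and calculate this for each animal:

Induced OSM per basophil = (MAR-1 concentration − isotype concentration) × well volume ÷ basophils per well.

Compare those values between groups, and report basal release separately, because mite exposure can raise it without adding basophils. The per-cell figure assumes that basophils are the source. Neutrophils also transcribe OSM, so confirm that assumption by depletion.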